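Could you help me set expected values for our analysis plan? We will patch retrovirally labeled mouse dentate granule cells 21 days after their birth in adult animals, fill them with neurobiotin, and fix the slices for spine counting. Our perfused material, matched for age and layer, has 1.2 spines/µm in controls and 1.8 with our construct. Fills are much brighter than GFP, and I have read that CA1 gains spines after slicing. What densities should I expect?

Plan for lower counts. Young granule cells can show about 45% fewer spines after slicing, filling and fixation, however bright they look. The CA1 gains concern unpatched neurons of another type.

Multiply each baseline by 0.56, giving about 0.67 and 1.0 spines/µm. Your 1.5-fold effect should roughly survive, but the gap shrinks from 0.6 to about 0.34, so compare only with filled controls and power for that gap.

The factor rests on thin evidence. Run a pilot, divide mean filled density by mean perfused density, and substitute that value.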